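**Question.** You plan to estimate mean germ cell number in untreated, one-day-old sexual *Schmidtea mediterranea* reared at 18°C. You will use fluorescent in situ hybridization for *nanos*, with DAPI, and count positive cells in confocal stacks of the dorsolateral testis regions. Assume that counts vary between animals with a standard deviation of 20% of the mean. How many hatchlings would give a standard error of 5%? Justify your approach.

**Model answer.** Cell identity here rests on one marker in a newborn animal. That causes trouble if another population in the scored region expresses it, because replication then only sharpens an inflated estimate. It happens ventrally beside the hatchling brain, where about 60% of *nanos*-positive cells lack the germ cell and stem cell marker *piwi-1*. Those cells are probably somatic, and raise female counts roughly 2.5-fold.

This count, however, is dorsolateral. In that region at one day old, essentially every *nanos*-positive cell also expresses *piwi-1*, so *nanos* alone gives the male germ cell number. No further probe or correction is needed.

The ordinary calculation therefore applies. The standard error is the standard deviation divided by the square root of the sample size, giving n = (20/5)² = 16. Score sixteen independently sampled hatchlings, treating each animal as one replicate.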